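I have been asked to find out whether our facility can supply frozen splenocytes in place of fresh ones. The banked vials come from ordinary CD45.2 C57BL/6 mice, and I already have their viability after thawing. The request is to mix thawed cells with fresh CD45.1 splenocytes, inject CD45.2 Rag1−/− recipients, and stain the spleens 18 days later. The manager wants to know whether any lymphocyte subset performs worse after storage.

The usual approach would be to blame freezing for any fall from the injected ratio, but that assumes the two strains would tie when fresh. In these recipients, CD45.2 CD8+ cells can drop to between a half and a tenth of their CD45.1 competitors without any treatment, even as CD4+ and B cells hold steady. I could condemn good vials, just as someone testing a knockout could blame an irrelevant gene.

So I need a fresh CD45.2 versus fresh CD45.1 group in each run. I will match the fresh CD45.2 donors to the banked ones, share one competitor suspension, and keep hosts, sex, viable cell dose and collection day the same.

Within each subset, I will score every recipient as log2[(CD45.2/CD45.1 recovered)/(CD45.2/CD45.1 injected)]. The frozen group's average minus the fresh group's average is my storage effect, provided strain and storage effects multiply. I will calculate its confidence interval with run as a block.

The strain skew is variable and only narrowly documented, so my fresh group must tell me its size here.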